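When does no response mean no ability to respond? Embryonic neurons grown on stripes of a guidance protein can seem indifferent to a coating that repels their neighbours. Given five times as much, they gather on the stripes. The thinner coat probably signals too weakly to halt them.

Likewise, a drug lets detergent empty the cytosol of malaria parasites. A dose that frees the usual marker can, for unknown reasons, leave other cytosolic proteins behind, as though inside organelles. Both tests borrow their strength from the easier response.

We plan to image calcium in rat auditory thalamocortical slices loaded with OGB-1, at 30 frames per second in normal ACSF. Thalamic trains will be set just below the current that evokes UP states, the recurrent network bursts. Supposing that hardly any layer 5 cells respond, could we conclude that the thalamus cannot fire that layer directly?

Here too, one response fixes the strength at which another is judged. Bursting corresponds to the repelled neurons or the marker, and direct spiking may be the harder response, so a responsive layer could be written off. Unlike those doses, though, current cannot simply be raised, because burst-driven spikes would swamp the images.

In mouse auditory slices, limited evidence shows that UP states often need less current than short-latency spikes, so avoiding them sacrifices direct responders. Suspect the same in rat.

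1. Patch cells through an intensity series. Normal ACSF may suffice if reliable, pulse-locked spikes appear well below burst threshold.
2. Otherwise, find a current that consistently evokes UP states.
3. Wash in ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate.
4. Confirm that UP states vanish and the early field potential is unchanged.
5. Map there, reporting silent cells as undetected, since high divalents raise spike threshold.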